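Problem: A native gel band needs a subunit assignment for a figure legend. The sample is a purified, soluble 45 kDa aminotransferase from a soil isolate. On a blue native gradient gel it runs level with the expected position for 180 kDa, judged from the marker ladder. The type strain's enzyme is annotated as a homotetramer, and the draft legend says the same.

Writing "tetramer" now could put the wrong assembly in print. Migration depends on shape and bound dye as well as mass, and complexes can dissociate during the run. A different oligomer can land at the annotated size.

Check the isolate first. Align its sequence with the type strain's and look for gained or lost cysteines, then compare reducing and non-reducing SDS-PAGE. One cysteine can link chains into dimers that assemble differently. This does not happen in every protein, so let the gel decide.

The decisive remedy is a mass that does not rely on migration. Use mass photometry near 100 nM and, if possible, native mass spectrometry in volatile buffer from about 0.2 µM upwards. Look for multiples of 45 kDa, including 270 kDa. Vary both concentration and the wait after dilution to expose dissociation. If chains were linked, repeat with DTT.

Give the species, variant, concentration, buffer and redox state in the legend. Until those measurements exist, write "apparent mass 180 kDa, stoichiometry provisional".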